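At a glance, I would have diagnosed a leaky gut in a healthy African green monkey. Its colon wall can hold as much bacterial material as that of some chronically infected macaques, although its lining is intact. Possibly its immune cells just retain the material, giving it a higher baseline.

I would have misread the ribosome work too. A bulky label marks new protein chains where they protrude, so heavier labelling suggests a more extended chain. But maximum labelling varies by construct, perhaps through shielding, and can reverse the order. Both times, I was crediting a background trait to the property under study.

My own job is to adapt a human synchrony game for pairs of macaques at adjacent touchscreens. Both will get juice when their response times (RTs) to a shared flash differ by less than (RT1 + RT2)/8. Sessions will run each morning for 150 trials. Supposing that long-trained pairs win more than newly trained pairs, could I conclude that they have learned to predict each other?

My groups may differ in something else that feeds the score, and whichever has more of it will seem more accomplished. Training could make each animal quick and consistent on its own. That would be my version of the green monkey's baseline or the construct's maximum, and I would be calling practice cooperation.

So I couldn't conclude that from wins. Humans can beat this rule merely by reacting at full speed. Labs disagree on how much that matters, and in macaques it is only my suspicion. I'll check by rescoring animals that never played together, within each training group. Real partners should do better if they coordinate.

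I'll also pilot a margin that shrinks smoothly with speed, substituting (exp(RT) − 1)/2.5 for RTs below 1.6 s, in seconds, while keeping the gap untransformed. My human comparison pairs will hear that fast responses make the task harder, but never the formula or breakpoint. Monkeys can't be told, so I'll inspect their RTs and raw gaps to see whether lost juice actually discourages racing.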